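A fat droplet in a yeast cell has only so much surface. Anchor one enzyme there and you may get more product. Anchor a second, helpful by itself, and output can drop, probably because they crowd each other. Anything tested beside a rival for a limited resource can look worse than it is.

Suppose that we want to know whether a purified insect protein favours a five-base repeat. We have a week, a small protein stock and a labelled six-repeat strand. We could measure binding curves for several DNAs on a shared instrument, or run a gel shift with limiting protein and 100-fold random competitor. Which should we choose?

Notice that the second option makes two parties share, so one's gain is the other's loss. Our protein is the droplet surface, and the DNAs are the enzymes. With a hundred random strands for every probe, even poor binders can take most of the protein. The band fades, and we announce that sequence doesn't matter.

Choose the curves. A protein can fail that gel test and still be highly selective, perhaps for the strand we didn't label. So measure each strand, the duplex and matched scrambles separately. Try 50 to 800 nM protein, adjust the range to bracket each dissociation constant, and compare those constants before anyone says "nonspecific".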